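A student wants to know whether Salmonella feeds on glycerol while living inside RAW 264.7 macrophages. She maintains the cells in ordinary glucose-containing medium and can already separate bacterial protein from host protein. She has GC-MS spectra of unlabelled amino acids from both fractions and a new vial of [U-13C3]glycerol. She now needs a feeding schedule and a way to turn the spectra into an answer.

Most people would first add the tracer while keeping some glucose to sustain the macrophages. To see why that can fail, follow the carbon. Glycerol must enter the host, reach the bacterium and be built into protein. If entry fails, even bacteria that use glycerol remain unlabelled.

In Listeria-infected J774A.1 macrophages, just 2.5 mM glucose can abolish labelling of both partners while the cultures look healthy. Inhibited uptake is a possible explanation, but the evidence is narrow and the threshold unknown. She should therefore pilot her system with and without glucose.

The steps follow from needing both a living host and a delivered tracer.

1. Grow the cells with glucose, since prolonged withdrawal can harm them.
2. At infection, wash and switch to glucose-free medium with 20 mM [U-13C3]glycerol and 2 mM glutamine. Keep every later change glucose-free. Dialysed serum is a sensible but untested precaution.
3. Harvest after only about six hours, checking viability and bacterial counts against a glucose-fed infection.
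4. Analyse host and bacterial protein separately by GC-MS, and correct for natural abundance.
5. Let fᵢ be the fraction of an amino acid's molecules with i labelled carbons out of n. The average molecule carries Σ(i × fᵢ) labelled carbons, so percentage 13C excess is 100 × Σ(i × fᵢ)/n.

Two unlabelled fractions suggest failed delivery and say nothing about bacterial glycerol use. Bacterial enrichment well above the host's suggests direct use, which a mutant unable to catabolise glycerol can confirm by losing most of the label.

Because withdrawal may increase reliance on glycerol, these values do not measure its contribution in glucose-fed cells. Any unlabelled glycerol supplied by the host also goes unseen.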